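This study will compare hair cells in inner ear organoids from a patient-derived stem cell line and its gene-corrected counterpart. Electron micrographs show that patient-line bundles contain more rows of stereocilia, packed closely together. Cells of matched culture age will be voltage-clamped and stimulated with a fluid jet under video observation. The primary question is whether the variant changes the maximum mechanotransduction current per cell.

**Rationale.** Crowded bundles may follow the jet poorly, leaving rows understimulated, while stronger sinusoids can separate rows and abolish transduction. Either error could conceal a larger current in the patient line. We will therefore seek additional current with an excitatory offset at a safe sinusoidal amplitude.

**Acquisition.**

1. Each sweep will contain a burst, a step toward the tallest row, and an identical burst. Provisional settings are five cycles at 50 Hz, a 100 ms step and several seconds between sweeps.
2. Pilot cells will establish damaging drives and whether the second burst should follow the step or overlap it. One timing will then apply to both lines.
3. The sinusoid will be raised until current levels off, always below the damaging range. Saturation will not be forced.
4. With that amplitude fixed, the step will begin near 25% of peak drive and rise cautiously until the second response stops increasing, provided the bundle stays cohesive.
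5. Each recording will include paired bursts without a step and end with a repeated small stimulus.

**Exclusions.** Sweeps following row separation or lasting current loss will be removed. With a held offset, the negative half-cycle must still close the channels.

**Outcomes.** We will report the mean peak-to-peak currents of the first and second bursts, I1 and I2, and R = I2/I1. The largest reproducible current will estimate each cell's maximum, with unsaturated values labelled as lower bounds. Both this estimate and R will be compared between lines.

**Interpretation.** R above one, absent in sweeps without the step, will suggest incomplete recruitment by the sinusoid. R near one with flattened peaks will support saturation. R below one will suggest adaptation, rundown or damage.

**Limitations.** The approach has only narrow support, from immature mouse cells, so we will estimate any gain from our own ratios. Additional current would neither locate the channels nor establish that all had opened.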